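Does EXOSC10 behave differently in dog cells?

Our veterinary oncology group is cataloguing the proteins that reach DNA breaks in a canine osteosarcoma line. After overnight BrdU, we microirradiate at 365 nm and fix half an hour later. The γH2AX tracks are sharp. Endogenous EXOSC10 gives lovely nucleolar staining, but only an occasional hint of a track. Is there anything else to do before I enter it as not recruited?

Repeat with 40 nM actinomycin D added one hour before irradiation. Nucleoli outshine faint tracks and probably hold most of the EXOSC10, so your negative may be false. This dose preferentially inhibits RNA polymerase I, moving the protein into the nucleoplasm. Keep it low, because inhibiting polymerase II impairs recruitment.

Support for this is qualitative and from HeLa cells. In your line, find the lowest dose that dims nucleoli and brightens nucleoplasm, and confirm continuing nucleoplasmic transcription with ethynyl uridine. Include a drug-only γH2AX control and an irradiated, drug-free dish.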